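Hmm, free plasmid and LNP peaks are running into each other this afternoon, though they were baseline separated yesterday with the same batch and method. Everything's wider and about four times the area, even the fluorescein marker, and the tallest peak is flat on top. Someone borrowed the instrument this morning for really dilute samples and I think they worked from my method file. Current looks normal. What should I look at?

Check the injection time and pressure first, because your colleague probably increased them for the dilute samples and saved over your method. A plug about four times longer would explain the larger areas, broader peaks and lost resolution, including the marker, with the flat top coming from detector saturation. The normal current makes a buffer or capillary problem less likely.

Compare the settings stored with yesterday's data against today's, since the method file itself may have changed. Look at injection mode, any added stacking step and overrides in the sequence table. Check the detector gain and range too, although higher gain alone wouldn't widen peaks at half height.

Restore yesterday's values, do your usual rinse, and inject the marker and one sample. If areas and widths come back, you're done. If yesterday's settings are lost, cut pressure multiplied by time to a quarter and adjust until the marker area matches.

If the settings are identical, check whether a wider capillary was swapped in, though that would usually raise the current, then have the injection pressure checked. Shortening the injection can keep you going meanwhile, provided you rerun the standards. Diluting won't shorten the plug.

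Rerun this afternoon's samples, as clipped and overlapping peaks won't quantify reliably, and save a read-only copy of the restored method.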